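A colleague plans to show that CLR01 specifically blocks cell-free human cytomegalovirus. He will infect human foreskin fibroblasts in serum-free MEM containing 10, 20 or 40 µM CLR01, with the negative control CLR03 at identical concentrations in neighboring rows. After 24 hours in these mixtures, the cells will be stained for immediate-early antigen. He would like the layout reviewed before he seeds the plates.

The 20 and 40 µM pairs lack an inert control. Under these conditions, CLR03 reduces metabolic viability beyond approximately 17 µM, whereas the cells tolerate 50 µM CLR01. Any resulting loss of control signal would understate CLR01's inhibition, and normal staining would not prove the cells healthy.

He should test specificity with pairs at 5 and 15 µM, add vehicle wells, and confirm in parallel that CLR03 resembles vehicle in MTT signal, cell number and staining. The 20 and 40 µM CLR01 wells should stay, reported against vehicle only.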